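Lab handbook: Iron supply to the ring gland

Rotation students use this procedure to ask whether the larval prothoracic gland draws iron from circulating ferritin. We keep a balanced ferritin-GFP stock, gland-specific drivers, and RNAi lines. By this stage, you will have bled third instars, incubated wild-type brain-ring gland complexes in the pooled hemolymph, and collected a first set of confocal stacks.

1. Treat GFP-negative stacks as undecided. Ferritin carries about a thousandth of tagged transferrin's label per iron atom, and its tag may block uptake.
2. Switch to AGBE-knockdown glands, because they lack usable iron but traffic normally.
3. Culture them with untagged hemolymph for 24–48 hours. Less red fluorescence and Alas transcript than in medium alone indicates delivery.
4. Compare iron-fed, iron-chelated, and validated transferrin-1 knockdown donors, plus free iron, to separate sources. Rescue that needs iron-fed donors, survives transferrin loss, and is not mimicked by free iron indirectly implicates ferritin.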